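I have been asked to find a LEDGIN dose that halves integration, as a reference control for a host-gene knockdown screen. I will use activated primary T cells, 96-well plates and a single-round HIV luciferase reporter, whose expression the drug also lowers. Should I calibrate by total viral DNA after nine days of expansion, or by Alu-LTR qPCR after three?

The first option puts a long stretch of proliferation between treatment and readout. Anything that eases a growth penalty gets amplified over such a stretch. I think of heat-sensitive yeast apparently rescued by a gene deletion, which have actually recovered their unstable protein, possibly because growth selected a compensating mutation. The deletion gets credit for a change in the population.

I could make a similar misattribution. If viral expression is the penalty, my vehicle wells will shed proviruses while silenced wells retain them. I would read that as poor inhibition, choose too high a dose, and give the screen a benchmark much stronger than its label.

I will take the three-day option. Dividing primary T cells that express even a single-round reporter appear to be outgrown, so letting unintegrated DNA clear can cost me the dose-response or turn it upside down. Nested Alu-LTR qPCR removes the need to wait. I will normalize to a single-copy gene and pick the dose giving half the vehicle value. I will also reassay around day 7, since better retention at higher doses would flag selection and rule out late calibration.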